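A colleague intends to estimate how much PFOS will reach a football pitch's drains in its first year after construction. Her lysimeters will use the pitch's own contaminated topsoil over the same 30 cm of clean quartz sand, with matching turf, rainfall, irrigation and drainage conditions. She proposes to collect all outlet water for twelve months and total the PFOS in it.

Approve the plan, with outlet leachate as the measurement. For each collection, she should multiply PFOS concentration by water volume, then add the masses and divide by the lysimeter's surface area. Multiplying by the pitch area gives the estimated first-year load to the drains.

A layer like this does cause trouble when the aim is to measure release from topsoil. Under steady irrigation, thick drained sand retains PFOS and puts off the main breakthrough for months, so early leachate can fall far short of what the soil loses. For that aim, one would count the sand in the mass balance, compare its lag with expected drainage and, if needed, try a thinner bed on a small scale.

Her question concerns arrival at the drains, however, and the real pitch has the same sand under the same conditions. Whatever the layer retains is part of the answer. Thinning it would make the lysimeter less representative, and adding its stored PFOS to the leachate total would overstate the year's load. She should build the profile as drawn and report what comes out.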